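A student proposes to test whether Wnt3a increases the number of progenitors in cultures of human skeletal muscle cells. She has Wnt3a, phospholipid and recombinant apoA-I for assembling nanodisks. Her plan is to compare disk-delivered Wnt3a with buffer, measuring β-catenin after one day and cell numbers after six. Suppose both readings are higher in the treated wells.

Question 1. How does the final count in a treated well arise?

Answer: It reflects six days of growth and loss under the combined influence of medium, carrier and Wnt3a. Buffer wells lack both of the last two, so her comparison cannot separate them. In mouse LSK marrow progenitors, empty disks alone raise total and absolute LSK counts. That effect isn't established in human muscle cells, so she should test for it.

Question 2. Does the β-catenin rise show that Wnt3a caused all the growth?

Answer: No. Empty disks expand those mouse cultures without measurably raising β-catenin at 24 hours. A cargo can signal while its carrier also adds cells.

Question 3. What should she change?

Answer: She should make empty disks in parallel from the same materials, sensibly matching disk dose and residual detergent, and culture all three groups for six days. She needs total and absolute progenitor counts, because percentages can obscure expansion. She should test the carrier by comparing empty disks with buffer, and report loaded minus empty as Wnt3a's effect.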